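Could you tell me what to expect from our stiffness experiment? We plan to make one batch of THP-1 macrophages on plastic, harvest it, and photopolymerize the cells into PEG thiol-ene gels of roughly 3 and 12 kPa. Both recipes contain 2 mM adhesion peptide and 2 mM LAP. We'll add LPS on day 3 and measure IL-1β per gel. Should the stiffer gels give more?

The familiar objection is that ligand density changes along with stiffness, but you have fixed the peptide at 2 mM in both recipes.

My concern is that you count on a common starting batch to give equal populations after a processing step. How well cells endure processing can depend on what they have become beforehand. If they enter it in a vulnerable state, each condition may keep a different fraction of them.

For THP-1, the vulnerable state appears to be the macrophage taken off plastic, which can survive poorly through a cure that leaves monocytes healthy. Radical damage is suspected but not established. You may therefore see weak IL-1β from both gels, with more from whichever spares more cells, and mistake that for mechanosensing. I can't predict which gel that would be. The evidence comes from a soft formulation, and other groups have had mixed outcomes, so test both of yours.

I suggest casting the cells as monocytes and making the macrophages in place. Use 5 million cells/mL, cure at 365 nm and 10 mW/cm² for two minutes, and keep each gel for 72 hours in 500 µL of complete RPMI with 200 nM PMA. Wash at least twice, then stimulate in PMA-free medium. At each stiffness, count live and dead cells on days 1, 3 and 7, and pool about four gels for collagenase digestion and CD11b and CD68 cytometry. Compare IL-1β only after dividing by viable cell number.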